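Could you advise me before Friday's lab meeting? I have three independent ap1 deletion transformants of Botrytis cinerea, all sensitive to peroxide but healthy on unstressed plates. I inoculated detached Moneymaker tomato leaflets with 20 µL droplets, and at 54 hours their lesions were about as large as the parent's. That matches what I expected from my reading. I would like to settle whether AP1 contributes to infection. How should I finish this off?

A quick "AP1 is unnecessary" would mistake one forgiving assay for infection generally. Losing AP1 can reduce virulence on several hosts, and detached tomato tends to understate detoxification defects. Run every strain together on tomato plus attached bean, Nicotiana benthamiana and Arabidopsis. Test strain × host, allowing for run and plant, and report hosts separately if it holds. Published support is slim, and Arabidopsis alone may miss ap1, so keep the whole panel. Where Arabidopsis does show a defect, check whether RBOHD-impaired plants raise the mutant/parent lesion ratio, which would implicate host oxidants.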